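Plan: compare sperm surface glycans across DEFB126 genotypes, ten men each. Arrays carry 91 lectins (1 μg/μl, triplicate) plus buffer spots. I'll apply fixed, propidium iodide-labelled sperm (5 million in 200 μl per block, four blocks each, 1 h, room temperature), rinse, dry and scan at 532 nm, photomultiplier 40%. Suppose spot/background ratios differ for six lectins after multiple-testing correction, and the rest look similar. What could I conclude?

My first thought is whether five million sperm could fill the spots and flatten real differences. Over a block of roughly half a square centimetre, that is about one layer of heads if every cell settles, so the strongest lectins might approach full coverage. But the signal comes from cells that stay attached through rinsing, which still depends on how firmly each lectin holds them. To spoil the comparison, most spots would have to sit at a common ceiling. That seems unlikely across 91 lectins with very different affinities and targets, and six detectable differences show that the assay has working range. I would keep the loading and be cautious only about spots that look confluent or have clipped pixels.

I also wonder whether propidium iodide brightness could differ between genotypes. It labels DNA, so it reports retained cells largely independently of their glycans. A staining or counting bias big enough to produce these differences should shift most positive spots in the same direction, which does not fit a change confined to six.

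Fixation could expose some internal glycans, particularly in damaged acrosomes. With identical handling, though, that would need to differ systematically by genotype, and capture on a slide favours the cell's exterior because the immobilised lectins cannot diffuse inside. I would revisit this only if the hits were mainly acrosomal markers such as PNA and PSA.

I would conclude that DEFB126 genotype is associated with a selective difference in lectin-accessible sperm surface glycans, which is plausible for a heavily O-glycosylated coat protein. Shared specificities among the six would point to the motifs involved, and the other 85 show no detected difference under these conditions. The result would not establish exact structures, whether DEFB126 itself carries the affected glycans, or any effect on fertility.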